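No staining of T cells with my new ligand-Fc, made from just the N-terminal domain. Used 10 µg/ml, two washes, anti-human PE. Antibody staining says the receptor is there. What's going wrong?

Most likely the interaction is weak and your dimeric Fc falls off during washing. I'd work through these in order:

- Increase avidity by preclustering the ligand-Fc with anti-human Fc PE at about 2:1 molar for 30 minutes. Titrate 1 to 50 µg/ml, stain on ice, wash once and fix. Tetramers or coated beads are the fallback.
- The domain may be insufficient or misfolded, so compare the full ectodomain and check it with a conformation-sensitive antibody.
- The secondary may miss your Fc. Test it on ligand-Fc captured on beads through the ligand.

Include an irrelevant Fc control and cells overexpressing the receptor. If only those transfectants stain, low receptor density on T cells is the likely limit. If they stay negative despite clustering and a working secondary, suspect the construct.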